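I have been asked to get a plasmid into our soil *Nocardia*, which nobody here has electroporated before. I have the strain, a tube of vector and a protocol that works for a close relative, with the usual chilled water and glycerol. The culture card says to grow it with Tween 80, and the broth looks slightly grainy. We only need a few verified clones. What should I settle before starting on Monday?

The Tween and the graininess suggest that these cells like to stick together. My habit would be to put every bottle on ice, but cold washing can make *Nocardia cholesterolicum* aggregate and transform badly. Kinship doesn't guarantee that the borrowed protocol will suit my strain, so I'll let the state of the suspension decide.

I'll skip icing the flask and harvest at 15 °C, using 2,400 × g for ten minutes. Three water washes and one 10% glycerol wash will follow, with the solutions at room temperature. I need to look at every resuspension, since cells inside a lump probably see little DNA. Only the final concentrate goes on ice, and I'll pulse it straight away.

This advice rests on a single strain, and the mechanism is unproven. I'll therefore wash half the harvest cold, match densities and final chilling, and compare wet mounts and colonies per microgram, corrected for the share plated. Any difference must hold in fresh cultures.

I also need a no-DNA plate and PCR confirmation. Tuning the pulse can wait.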